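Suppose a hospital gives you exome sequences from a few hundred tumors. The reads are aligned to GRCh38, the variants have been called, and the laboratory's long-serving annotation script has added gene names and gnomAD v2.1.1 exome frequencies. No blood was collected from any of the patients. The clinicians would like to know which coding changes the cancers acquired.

Data like these arise because pathology archives keep the tumor and often little else. Sequencing it reveals inherited and acquired variants together, so we discard whatever exceeds, say, 5% in the population.

Surely any big database can measure something that common? It can, provided the allele is listed. Yet an allele carried by most of your patients can be missing altogether, and it will then pose as a recurrent cancer mutation. Never read absent as rare.

So normalize your calls, annotate them with current ancestry-matched frequencies, and leave blanks as blanks. Discard anything over the cutoff in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel. Just moving from v2.1.1 to v4.0 exomes can remove roughly a quarter more variants. The evidence for that size is narrow, so run both releases on identical calls and calculate 100 × (new removed − old removed) / old removed.

Finally, review the discards for real mutations, and flag survivors when most carriers have allele fractions of 40–60%. Only matched normal tissue confirms that a change was acquired.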